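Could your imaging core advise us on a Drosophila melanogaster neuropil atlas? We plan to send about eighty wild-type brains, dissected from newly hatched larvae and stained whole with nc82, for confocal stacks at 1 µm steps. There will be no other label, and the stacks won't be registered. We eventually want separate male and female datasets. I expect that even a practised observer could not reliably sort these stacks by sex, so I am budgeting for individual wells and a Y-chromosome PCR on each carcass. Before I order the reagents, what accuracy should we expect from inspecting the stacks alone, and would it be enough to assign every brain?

To sort these stacks, an observer would need sex to have changed the neuropil by hatching, and that change would have to be visible with nc82. The antibody labels Bruchpilot at active zones, so it shows the outlines and texture of synaptic regions. The familiar sex differences, such as the enlarged male antennal lobe glomeruli and the dimorphic fruitless and doublesex circuits, belong to the adult brain and largely take shape during metamorphosis. I would not expect them in a newly hatched larva.

Could something else give the sex away? Overall size is unpromising, because any difference this early should be swamped by variation in age, fixation and mounting. A few sex-specific cells would not stand out in a general synaptic stain, particularly in unregistered stacks at 1 µm steps. The male X chromosome can be recognised with an antibody against the dosage compensation complex, but you have no such label, and nc82 gives no comparable nuclear signal. The gonads do differ early, but they stay with the carcass.

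The PCR rests on firmer ground. Wild-type males carry a Y and females do not, and the rare sex chromosome exceptions hardly matter among eighty animals. Individual wells preserve the match between brain and carcass. The one practical weakness is that a tiny carcass may yield too little DNA, and a failed reaction would then be read as female.

I am fairly confident that inspection would give about 50% accuracy with an even sex ratio, which is chance and nowhere near enough to assign every brain. Go ahead and order the reagents as planned, including an autosomal control amplicon in each reaction so that a missing Y band can be trusted.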